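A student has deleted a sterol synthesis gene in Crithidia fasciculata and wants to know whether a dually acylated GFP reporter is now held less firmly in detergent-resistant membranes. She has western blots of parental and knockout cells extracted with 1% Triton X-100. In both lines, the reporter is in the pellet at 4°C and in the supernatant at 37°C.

Start with what produces a band. Let p be the fraction of reporter that resists extraction. Warming takes p from nearly 1 to nearly 0, and weaker association moves this fall to lower temperatures.

The signal of interest is p(parent) − p(knockout). In the cold, it is roughly 1 − 1. At 37°C, it is roughly 0 − 0. Her blots could therefore match even if the two curves lay far apart. The gap appears only where one curve has fallen and the other is still high.

It follows that she needs a third temperature, at which the parental reporter is just starting to dissolve. Evidence for 20°C is thin, so she should pilot several temperatures around it on parental cells, then fix her choice.

She should extract both lines for 10 minutes at all three temperatures, with cytosolic GFP cells to verify lysis. Background-subtracted pellet/soluble ratios estimate p/(1 − p). She can compare the middle-temperature ratios by Welch's t-test, using at least three biological replicates. A drop confined to that temperature means association is weakened but still present.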